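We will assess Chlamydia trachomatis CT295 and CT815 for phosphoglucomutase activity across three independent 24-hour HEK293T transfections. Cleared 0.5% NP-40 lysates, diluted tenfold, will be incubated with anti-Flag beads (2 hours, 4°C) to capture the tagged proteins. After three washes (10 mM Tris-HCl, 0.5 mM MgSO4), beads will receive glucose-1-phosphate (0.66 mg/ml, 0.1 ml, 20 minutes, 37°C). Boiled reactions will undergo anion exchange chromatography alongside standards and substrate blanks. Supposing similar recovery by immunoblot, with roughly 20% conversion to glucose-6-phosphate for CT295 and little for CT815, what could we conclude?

Let's put the amounts on the board. We supply 66 µg of glucose-1-phosphate, roughly 200–250 nmol depending on the salt. Converting 20% in 20 minutes means about 2–2.5 nmol per minute, which tens to hundreds of nanograms of active enzyme could manage. Equilibrium lies near 95% glucose-6-phosphate, so we have neither exhausted the substrate nor reached a plateau.

Could human phosphoglucomutase supply that activity? A milligram of lysate protein might hold very roughly 10–100 nmol per minute, so we would need a few percent or more to remain on the beads. Three washes, each leaving perhaps 5% of the liquid, retain about 0.01%. Sticking to the beads could leave more, especially in a low-salt wash, but the CT815 beads saw the same kind of lysate and the same washes and show little conversion. That caps the general background. We would need the human enzyme to bind CT295 specifically, which is much less likely than the candidate enzyme doing the chemistry itself.

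We should also ask whether a cofactor runs short. These enzymes need magnesium and a phosphorylated active site, normally maintained by glucose-1,6-bisphosphate. Our washes contain magnesium, the enzyme can arrive already phosphorylated, and substrate preparations often contain traces of the bisphosphate. Any shortage would lower activity, so it could not create the CT295 signal, although it could hide activity in a more demanding CT815.

We can conclude that CT295 shows phosphoglucomutase activity, converting glucose-1-phosphate to glucose-6-phosphate, while similarly recovered CT815 has little or none under these conditions. We should keep that qualification for CT815, and treat the 20% as an endpoint measurement rather than a maximal rate.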